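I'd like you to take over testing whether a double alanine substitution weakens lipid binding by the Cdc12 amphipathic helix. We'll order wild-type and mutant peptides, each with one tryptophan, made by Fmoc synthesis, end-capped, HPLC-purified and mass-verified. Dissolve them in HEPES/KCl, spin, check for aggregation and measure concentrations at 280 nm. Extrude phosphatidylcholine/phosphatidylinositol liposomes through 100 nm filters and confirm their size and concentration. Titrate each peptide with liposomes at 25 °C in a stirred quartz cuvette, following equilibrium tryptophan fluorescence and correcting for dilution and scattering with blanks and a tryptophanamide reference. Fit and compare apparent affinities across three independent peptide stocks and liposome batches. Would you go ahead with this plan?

The first risk arises as each peptide dissolves, because an amphipathic sequence can bury its hydrophobic face against other peptides. Self-association would then compete with membrane binding, perhaps differently for the mutant. Spinning, checking aggregation and measuring concentration afterwards address this. End-capping removes artificial terminal charges, and residual trifluoroacetate from purification should be comfortably buffered at micromolar peptide concentrations.

In the cuvette, some peptide may stick to the quartz or stirrer, and its tryptophan will be illuminated repeatedly. Substantial continuing loss or bleaching would appear as a drifting signal, which equilibrium readings should expose. Each liposome addition also dilutes the sample and scatters more light. Blanks remove the added background, while tryptophanamide, which binds these membranes very little, reports the loss of excitation and emission light. Together they cover the main optical artefacts.

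On meeting a vesicle, the peptide should fold and insert shallowly into the outer leaflet. Ordinary unsaturated phosphatidylcholine and phosphatidylinositol are fluid at 25 °C and provide a suitable anionic surface. Assembled septins prefer micrometre-scale curvature, but an isolated helix responds to local lipid packing, so vesicles of roughly 100 nm are a reasonable common test surface.

The substitutions might change the brightness of the bound tryptophan, but fitting each curve with its own amplitude separates that from affinity. A much weaker mutant might not approach saturation, leaving a bound on its affinity, which would still answer whether binding is weakened. The peptides also lack the multivalent contacts of a septin filament, but the question concerns the helix itself, and the affinities are properly described as apparent.

I would go ahead as planned. The remaining risks seem small or would be visible in the titrations, and I am fairly confident that the comparison would reveal a substantial weakening of lipid binding.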